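What a cell contains depends on what has left as well as what has been made.

Activated T cells keep destroying dye-labelled new mitochondrial protein while excess dye is washed out in warm medium. Those that clear it fastest end up dimmest, and are mistaken for cells that make little.

Similarly, a metabolite that reproduces a drug's effect can fall inside treated cells, possibly because they export it. A search confined to cellular increases discards it. In both cases, contents are being read as output.

**Exercise**

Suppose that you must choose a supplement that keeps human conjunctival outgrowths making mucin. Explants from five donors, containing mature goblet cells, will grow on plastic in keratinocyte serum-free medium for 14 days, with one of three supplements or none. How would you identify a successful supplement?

**Solution**

Goblet cells arrive already loaded. Whereas quick departure makes the protein, and perhaps the metabolite, look scarce, slow emptying would make mucin look plentiful, and a useless supplement would pass. Unsupplemented outgrowths can indeed stain and secrete with MUC5AC mRNA undetectable and full-size protein nearly gone, possibly by drawing on old stores.

Freeze RNA and protein from each donor's fresh epithelium, then harvest sister outgrowths on days 7 and 14. Run MUC5AC RT-qPCR, blot for the smear around 500 kDa and above, and assay mucin separately in lysate and medium. Accept a supplement only if transcript and smear remain clear against day 0 and all four measures hold between harvests.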